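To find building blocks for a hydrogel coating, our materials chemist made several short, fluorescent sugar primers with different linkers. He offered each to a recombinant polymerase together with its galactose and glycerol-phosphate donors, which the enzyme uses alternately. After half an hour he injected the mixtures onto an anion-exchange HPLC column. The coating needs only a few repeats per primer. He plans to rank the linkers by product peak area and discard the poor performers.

Counting later peaks as product is the customary analysis, but it can overlook the very chains he wants. Each galactose pulls a short primer earlier, offsetting the delay from glycerol-phosphate. A primer can therefore gain about five repeats and still look unused, so he risks discarding a suitable linker.

I recommend judging extension on a 25% polyacrylamide gel. He should combine each stopped reaction with one volume of 2 M sucrose and load it next to its own unreacted primer, since tags and charge influence migration. He also needs a proven acceptor as a positive control, single-donor reactions, and reactions lacking enzyme or primer. After photographing the fluorescence, he should stain with Alcian blue and silver. A linker passes when it yields a primer-dependent ladder or smear distinguishable from the starting material and single-transfer product.

Known short products should first confirm the gel's resolution. The retention evidence covers just one polymerase family and one column type, so he should also inject those standards to learn which lengths his column hides.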